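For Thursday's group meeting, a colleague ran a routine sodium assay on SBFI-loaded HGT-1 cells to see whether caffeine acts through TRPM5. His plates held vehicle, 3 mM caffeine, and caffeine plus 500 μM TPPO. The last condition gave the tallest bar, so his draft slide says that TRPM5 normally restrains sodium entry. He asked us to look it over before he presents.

The slide's conclusion does not follow. Expect that much TPPO, without any agonist, to rival caffeine's signal in this line, making the combined response about twice as large. Reducing TRPM5 expression actually removes most of the caffeine response.

He should add TPPO-only wells, but subtraction may still reveal no inhibition. Nicotine also moves the baseline, and the TRPM4 blocker 9-phenanthrol interferes optically, so his main test should be qPCR-verified knockdown with mock and non-targeting controls. Taking each response as the caffeine ratio over the vehicle ratio, minus one, he should report inhibition as 1 − response(knockdown)/response(control).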